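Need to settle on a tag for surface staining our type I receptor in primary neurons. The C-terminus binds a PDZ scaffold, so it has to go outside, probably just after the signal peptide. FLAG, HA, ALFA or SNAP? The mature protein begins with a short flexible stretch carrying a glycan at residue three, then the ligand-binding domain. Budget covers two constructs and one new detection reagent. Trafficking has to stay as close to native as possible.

I'd use ALFA and spend the reagent money on a directly labelled anti-ALFA nanobody. The tag is small and has no net charge, and a monovalent nanobody won't crosslink receptors and drive internalisation.

Put it a little downstream of the cleavage site, keeping the native signal peptide and the first six to eight mature residues if the flexible stretch allows. Add short glycine/serine spacers on both sides. This preserves the cleavage junction and the glycan's immediate surroundings. For construct two, put ALFA and a spacer directly after the signal peptide, ahead of the whole mature sequence. That keeps it further from the binding domain, but could change cleavage or glycan occupancy. Check both in SignalP.

HA is a good alternative if you already own a reliable antibody and only need endpoint staining. FLAG adds considerable negative charge, and acidic residues between the cleavage site and a nearby sequon can prevent glycosylation. That varies between sequences and may not apply to FLAG, so if you use it, compare its PNGase F shift with untagged receptor. SNAP's 20 kDa is only worthwhile for covalent pulse-chase labelling.

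Compare both constructs with untagged receptor in HEK cells for ligand binding, glycosylation and surface delivery by biotinylation. In neurons, stain live for 10 to 15 minutes at room temperature, starting around 5 to 10 nM nanobody, then wash and fix. Keep expression low, using a synapsin promoter and little DNA, because saturating the PDZ scaffold can distort trafficking more than the tag does.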